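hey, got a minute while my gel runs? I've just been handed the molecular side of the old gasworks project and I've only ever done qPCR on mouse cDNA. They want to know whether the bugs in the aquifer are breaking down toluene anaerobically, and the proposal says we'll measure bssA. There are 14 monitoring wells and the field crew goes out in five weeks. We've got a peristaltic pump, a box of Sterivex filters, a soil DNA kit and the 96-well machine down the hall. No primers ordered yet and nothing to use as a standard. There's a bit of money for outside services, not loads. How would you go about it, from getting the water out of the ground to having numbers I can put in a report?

I'd run bssA qPCR across upgradient, source and downgradient wells. Get a commercial quote first, since outsourcing 14 samples may be cheaper. Otherwise:

- This week, order published primers covering sulfate reducers as well as denitrifiers, plus matching synthetic standards. Practise on one well.
- Pump at low flow until readings stabilise, filter about a litre per Sterivex in duplicate, record volumes, expel the water and freeze on dry ice. Include field and extraction blanks.
- Cut out the membranes and use your soil kit.
- Run triplicates against standards from ten to ten million copies, checking inhibition with tenfold dilutions.
- Deep sequence high, low and upgradient products to confirm bssA. Broad primers can amplify unrelated genes, which SYBR counts and gels and Sanger reads can miss.
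- Report copies per litre with detection limits and upgradient background, flagging unconfirmed SYBR counts as possibly inflated.

Genes only show potential, so spend spare money on benzylsuccinate analysis. Check water depths now, because peristaltic pumps only lift about eight metres.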